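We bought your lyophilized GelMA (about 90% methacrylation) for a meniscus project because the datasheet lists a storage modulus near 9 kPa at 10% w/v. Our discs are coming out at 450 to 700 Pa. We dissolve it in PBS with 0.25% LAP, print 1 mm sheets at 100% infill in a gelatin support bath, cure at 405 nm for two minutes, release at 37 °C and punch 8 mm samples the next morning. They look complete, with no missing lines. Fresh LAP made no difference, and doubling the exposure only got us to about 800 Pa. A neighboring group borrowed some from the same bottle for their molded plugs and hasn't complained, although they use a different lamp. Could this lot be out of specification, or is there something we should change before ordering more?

The lot is probably fine. My best bet is the printing route. GelMA printed in a gelatin particle bath can be more than ten times softer than the same ink cast, so your values are plausible for a 9 kPa ink. The datasheet almost certainly describes cast gel, like your neighbors' plugs. Bath particles probably mix into the print and melt out, leaving pores even at 100% infill with every line present. LAP escaping into the bath before you cure, or too little light through the cloudy bath, could add to the loss.

Before reordering, cast 1 mm sheets from one batch of ink and cure them under your lamp at printing temperature. Also print one sheet in your usual bath and another in bath containing 0.25% LAP. Give them all the same overnight soak and measure three discs of each. The loss depends on the ink and bath, so plan around your own ratio.

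If the cast discs reach several kPa, the lot is sound, and casting is the surest way to get stiff flat sheets. If the LAP bath recovers much of that stiffness, keep the LAP in the bath. Add it to the final slurry wash, protect it from light and cure immediately after printing. If both prints stay soft, look for pores in a cut section. You can increase line overlap by 10 to 20%, compact the slurry more thoroughly and keep the print near the surface, but don't count on reaching cast stiffness. You can also soak released sheets in 0.25% LAP for 15 minutes and cure again, although that won't close pores.

If the cast discs are soft too, check for roughly 10 to 30 mW/cm² at the sample and try your neighbors' lamp. Match the datasheet's test conditions as well, since a freshly cured gel at room temperature can read several times higher than a swollen one at 37 °C. Sandpaper on the plates will prevent low readings from slip.

If cast gels still fall well short under datasheet conditions, send us the lot number, cure settings and results so we can investigate a replacement.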